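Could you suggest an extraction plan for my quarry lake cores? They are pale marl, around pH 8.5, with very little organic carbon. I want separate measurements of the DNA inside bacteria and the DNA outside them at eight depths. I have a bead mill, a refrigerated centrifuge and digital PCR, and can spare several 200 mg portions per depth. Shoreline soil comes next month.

Start by keeping marl out of the bead tube. Including it captures attached cells, but even 200 mg can sacrifice more DNA than they provide.

Gently mix each portion with 50 mg acid-washed polyvinylpolypyrrolidone and 800 µL of 0.12 M sodium phosphate, pH 8, twice for 5 minutes, chilling between. Collect the supernatant after 10 minutes at 500×g, then rewash twice with 400 µL. Spin the combined washes for 30 minutes at 10,000×g, always at 4 °C. Purify extracellular DNA from the liquid and bead-beat the pellet.

Success varies between labs, so test this first. Add about 10^7 each of identifiable gram-positive cells, gram-negative cells and free DNA copies 15 minutes before washing. Using matched buffers and replicates, extract pellet, marl and both together. Divide total recovered copies by those added, checking both fractions for crossover. If marl depresses recovery, keep it separate. Compare native 16S yields and profiles to see what washing misses.

Run that test again for your soil, where returning the solids will probably help.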